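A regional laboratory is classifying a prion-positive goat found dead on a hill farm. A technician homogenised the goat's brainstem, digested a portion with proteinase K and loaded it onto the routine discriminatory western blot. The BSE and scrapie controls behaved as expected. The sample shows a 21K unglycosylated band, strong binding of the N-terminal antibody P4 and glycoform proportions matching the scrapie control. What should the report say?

Band size follows from where proteinase K cuts PrPSc, which depends on its fold. In a rodent bioassay, the recipient makes new PrPSc and can alter that outcome, so BSE sometimes appears as 21K. One must then compare transmission across hosts as well as individual blots.

Here the protein came straight from the goat, so no recipient has intervened and the ordinary reasoning holds. A cut nearer the N-terminus leaves a longer fragment, which migrates at 21K and retains the P4 epitope. Both observations match the valid scrapie control. Report classical scrapie.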